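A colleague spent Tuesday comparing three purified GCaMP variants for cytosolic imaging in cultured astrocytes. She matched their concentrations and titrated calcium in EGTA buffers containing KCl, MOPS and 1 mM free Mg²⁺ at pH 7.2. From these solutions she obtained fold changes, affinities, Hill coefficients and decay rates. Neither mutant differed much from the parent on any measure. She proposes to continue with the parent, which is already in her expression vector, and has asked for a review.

Her proposal is sound. A near tie between purified GCaMPs is misleading when it comes from magnesium-free buffer. Millimolar Mg²⁺ can lift calcium-free fluorescence severalfold without affecting the saturated level, and a single substitution can change that lift considerably. Variants that look alike without magnesium can therefore separate widely in cells.

Her solutions, however, contained 1 mM free Mg²⁺, which is about the cytosolic level. Whatever it does to each baseline and affinity is already in her numbers. She needs neither a correction nor a repeat, and can finish the analysis in the ordinary way.

First, she should tabulate R, the blank-subtracted saturated fluorescence divided by the blank-subtracted calcium-free fluorescence, for each protein.

Second, she should allow for resting calcium, c. Her fitted Kd and Hill coefficient n give the resting activation, θ = cⁿ/(Kdⁿ + cⁿ). The largest expected ΔF/F₀ is then R/[1 + (R − 1)θ] − 1. These predictions serve best as comparisons among the three, since the response in a cell may reach only half of R − 1, or less.

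Third, she should confirm from the existing readings that the parent is bright enough at saturation. Similar fold changes do not imply similar photon counts. Her decay rates will tell her whether it is also fast enough for the events she studies.

Finally, she should try it in astrocytes with ionomycin and a physiological agonist such as ATP, placing a mutant alongside it if the calculations reveal a worthwhile advantage. Performance varies with cell type, so this pilot belongs in any sensor choice. Flat peaks or non-exponential recoveries would prompt a check for saturation.

Provided the predicted responses and brightness are comparable, convenience is a perfectly good reason to keep the parent. I recommend going ahead.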